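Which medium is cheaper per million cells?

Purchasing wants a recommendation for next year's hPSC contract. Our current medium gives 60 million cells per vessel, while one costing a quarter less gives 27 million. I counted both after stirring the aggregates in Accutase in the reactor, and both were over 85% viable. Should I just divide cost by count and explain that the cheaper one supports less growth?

You may be pricing harvest losses. Changing medium can make stirred dissociation lose half the cells, and viability misses those that burst.

Before harvesting, digest a well-mixed sample in a tube for the same enzyme time, with occasional flicking. Correct for concentration, multiply by the remaining culture volume, and divide your harvested total by that figure. Do this for both media.

Lower recovery in the cheaper one suggests shear sensitivity, though it doesn't prove it. Test gentler harvesting, and cost the process once recovery and growth hold for three passages.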